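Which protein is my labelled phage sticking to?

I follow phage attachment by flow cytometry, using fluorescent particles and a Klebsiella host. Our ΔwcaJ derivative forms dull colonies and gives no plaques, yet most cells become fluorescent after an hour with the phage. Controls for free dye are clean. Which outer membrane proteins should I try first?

Best answer: Your signal could come from leftover capsular polymer, which dull colonies and resistance do not exclude. Run the parent, ΔwcaJ and a different capsule knockout through the cytometer at 10 and 60 minutes, at matched densities. Also separate polysaccharide from equal cell numbers by SDS-PAGE, staining with alcian blue. If fluorescence climbs only in mutants retaining large polymer, suspect that material and check its identity with capsule antiserum. Binding without detectable polymer would justify testing proteins. Findings differ between labs, so let your own gel guide you.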